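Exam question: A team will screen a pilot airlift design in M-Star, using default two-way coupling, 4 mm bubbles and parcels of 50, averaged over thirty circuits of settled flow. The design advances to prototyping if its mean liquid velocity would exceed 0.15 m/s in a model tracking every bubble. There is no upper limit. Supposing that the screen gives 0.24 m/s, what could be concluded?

Model answer: A start-up surge cannot explain the result, since the average covers only settled flow. The screen does, however, pool the bodies that drive the liquid, and pooling understates motion when part of their force is dropped.

With M-Star's square-root default, 50 bubbles act with the strength of seven, roughly halving pilot circulation while kLa changes little. That could make a good design fail.

Here, though, the only question is whether a minimum is exceeded. The error lowers velocity, and even the lowered value passes, so individual tracking would only widen the margin. Rerunning with a coupling exponent of 1 could not alter the decision. The team should record a pass and proceed to the prototype.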